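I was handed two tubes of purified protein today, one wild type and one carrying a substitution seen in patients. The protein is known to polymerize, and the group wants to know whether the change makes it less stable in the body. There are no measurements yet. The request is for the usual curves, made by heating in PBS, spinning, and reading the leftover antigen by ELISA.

What catches my eye is that the question concerns the body, while the only medium requested is PBS. Cells are packed with macromolecules that favour self-association. A variant could track wild type perfectly in buffer and still fail under crowding, so identical curves would settle little. Above all, I need both proteins in both environments.

I'll bring each to 1 mg/ml in PBS, pH 7.4, with 0.1% polyethylene glycol, which is too little to crowd anything. Then I'll combine one part protein with three parts of either that buffer or 40% (w/v) Ficoll 70 dissolved in it. That gives 250 μg/ml with or without 30% Ficoll. The viscous stock calls for a positive-displacement pipette.

All four mixtures get two hours of heat together, in triplicate, while their twins stay at 4°C. A pilot over 37–70°C will show where to place points 2°C apart. Afterwards I'll chill them, spin for 20 minutes at 10,000 × g, and run a polyclonal ELISA on the supernatants.

Each reading becomes a percentage of its cold twin, and each curve yields a midpoint. I want the variant-minus-wild-type gap in each medium, plus the Ficoll gap minus the buffer gap, all with confidence intervals. If that last number is clearly negative, Ficoll hurts the variant more.

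Could I be fooled? Ficoll slows pelleting and may disturb the ELISA, so I'll repeat with cooled samples diluted to a common low Ficoll level before spinning, and match the standards. Multimers can mask epitopes, so I'll look for soluble oligomers by native PAGE. A new cysteine would call for reducing and non-reducing gels. I'll also measure activity at 37°C.

There is little evidence on how common hidden defects are, and I'd need a Ficoll titration with dextran and sucrose comparisons to credit crowding itself. Even then, I'm measuring irreversible change in folded protein, which leaves equilibrium stability and folding in cells untested.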